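How far can the word "specific" travel? The dye QUMA-1 earns it in human cells, where it marks four-stranded RNA. In fixed malaria parasites, much of its signal comes from DNA, probably from chromosome ends, so total brightness exaggerates the RNA.

The Df/Dr primers carry the same description for the fungus *Verticillium dahliae*. Nevertheless, some other fungi give an identical band, for reasons unknown, and sequencing is needed to expose them. The shared pattern is that a positive result covers more than the intended target.

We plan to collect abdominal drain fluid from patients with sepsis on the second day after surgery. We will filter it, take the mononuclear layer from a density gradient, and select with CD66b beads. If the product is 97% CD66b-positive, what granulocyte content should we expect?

One marker both selects and certifies these cells in an unfamiliar material, so anything else that bears it will pass twice.

| Test | Intended target | Possible extra | Independent identifier |
|---|---|---|---|
| Dye | RNA | DNA | Nuclease digestion |
| Primers | *V. dahliae* | Other fungi | Sequencing |
| CD66b | Granulocytes | Monocytic cells | CD14 |

Expect 97% to be a ceiling. Reporting it as granulocyte content could hide a second lineage.

In blood mononuclear cells from sepsis patients, CD66b selection can yield both CD66b-high CD14⁻ granulocytic cells and CD66b-low CD14⁺ monocytic cells, all counted as positive. Drain fluid may behave similarly, but no percentage can be predicted. Stain each sample before and after selection, keep monocytes in the scatter gate, and plot CD66b against CD14 on live singlets. Set positivity with fluorescence-minus-one controls, use imaging to help exclude monocyte–neutrophil aggregates, and report the two shares separately for each patient.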